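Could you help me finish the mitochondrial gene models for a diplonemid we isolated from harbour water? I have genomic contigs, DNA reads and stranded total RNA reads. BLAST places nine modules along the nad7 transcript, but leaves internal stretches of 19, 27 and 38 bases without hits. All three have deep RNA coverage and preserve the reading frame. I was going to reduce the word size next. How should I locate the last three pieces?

Extend the modules on both sides of each gap into their genomic flanks, allowing for RNA editing, before you look for new pieces. Diplonemid module ends often carry such dense A-to-I and C-to-U changes that BLAST stops early, even with smaller words. Coverage and an intact frame cannot distinguish these ends from mini-modules.

In transcript orientation, take about 60 genomic bases after each upstream hit and before each downstream hit. Recode G as A and T as C in both flanks and cDNA, then continue the alignments without gaps. Restore the letters and require every difference to be genomic A to cDNA G, or genomic C to cDNA T. At equal base frequencies, L recoded bases fit by chance with probability 0.5^L, so discount tiny extensions. Leftover junctional T runs may be appended uridines.

Enlarge the modules that fit. If all three gaps close, you still have nine modules. Verify by editing-tolerant RNA remapping, and exclude variants with your DNA reads. For any remaining gap, search all contigs and raw reads with the same tolerance, leaving it unassigned meanwhile.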